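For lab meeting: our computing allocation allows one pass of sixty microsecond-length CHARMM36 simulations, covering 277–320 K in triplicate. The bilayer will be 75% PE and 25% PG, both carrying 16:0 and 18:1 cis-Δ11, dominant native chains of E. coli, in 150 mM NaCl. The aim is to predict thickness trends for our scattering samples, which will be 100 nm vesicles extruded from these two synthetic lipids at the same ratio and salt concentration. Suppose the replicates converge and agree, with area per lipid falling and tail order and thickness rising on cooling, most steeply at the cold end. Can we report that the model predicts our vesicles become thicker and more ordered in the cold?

Your simulations match the samples in lipids, ratio and salt, so composition is no obstacle. Curvature is also a minor concern: a bilayer about 4 nm thick on a 50 nm radius is nearly flat locally, and the small packing differences between leaflets should not reverse a temperature trend. Force-field error could shift the absolute thickness, but you are claiming a direction and attributing it to the model.

The more serious issue is chain freezing. From memory, POPE melts near 298 K and POPG near 271 K, with a 3:1 mixture ordering around 290 K. Your Δ11 isomers may differ somewhat, but the vesicles could well be partly or wholly gel at 277 K. A small simulated patch can remain supercooled for a microsecond, and all three replicates could agree because they are trapped in the same fluid state. The steepening at the cold end might reflect incipient ordering, but it would not locate the equilibrium transition.

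Would a missed transition overturn your statement? Gel formation straightens the chains, reduces area per lipid and thickens a PE-rich bilayer, so it pushes in the direction you already predict. Chain tilt is unlikely to cancel that gain. Supercooling would therefore make you underestimate the thickening and misplace its steepest part, while leaving its sign intact. Further simulation is not needed to support that sign.

Yes, you can report that the model predicts thicker, more ordered bilayers in your vesicles on cooling. Keep the cold-end prediction qualitative, since the real samples may gel and thicken more abruptly, and at a higher temperature, than the simulated curve suggests.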